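Is the sample you measure still the one you collected? Respiratory syncytial virus, kept as material for antibody tests, carries a surface protein that spontaneously snaps into another shape. After a few refrigerated days, little of the first shape may remain. Any molecule left free to change can become scarce before it is counted.

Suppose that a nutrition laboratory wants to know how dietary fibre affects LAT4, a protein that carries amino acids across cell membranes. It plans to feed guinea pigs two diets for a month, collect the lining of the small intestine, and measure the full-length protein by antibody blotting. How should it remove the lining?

This target, too, has an opportunity to change, since it sits beside agents that keep working after collection. The threat here is digestion: scraping probably mixes broken cells with gut enzymes. An abundant protein could appear rare, and a dietary effect vanish.

In mice, quick scraping can leave LAT4 too damaged to measure. Detaching the villi, the lining's tiny projections, takes longer but delivers usable protein. Guinea pigs need their own trial, starting from the mouse recipe. Wipe off mucus, wash three times in calcium- and magnesium-free buffered saline, and rotate for 30 minutes in 2 mM EDTA, which loosens cell attachments. Shake the villi into fresh saline, keeping everything ice-cold with enzyme inhibitors. Then blot them beside a scraping, and confirm that full-length LAT4 survives before starting the diets.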